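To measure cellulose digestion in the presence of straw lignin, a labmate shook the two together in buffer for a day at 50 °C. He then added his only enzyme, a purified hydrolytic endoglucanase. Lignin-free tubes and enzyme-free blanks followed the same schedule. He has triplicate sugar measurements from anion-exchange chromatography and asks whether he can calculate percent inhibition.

Subtract the matching blanks and calculate inhibition as usual: 100 × (1 − sugar with lignin / sugar without lignin).

A warm day before enzyme addition is a concern when lignin alone must supply electrons to a lytic polysaccharide monooxygenase. There it can cut oxidized sugar yield, so everything should be mixed fresh, although findings differ among labs and anyone running that assay should compare both timings. His endoglucanase works by hydrolysis and needs no electron donor. His matched design is sound, and he can report the result with its incubation conditions.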